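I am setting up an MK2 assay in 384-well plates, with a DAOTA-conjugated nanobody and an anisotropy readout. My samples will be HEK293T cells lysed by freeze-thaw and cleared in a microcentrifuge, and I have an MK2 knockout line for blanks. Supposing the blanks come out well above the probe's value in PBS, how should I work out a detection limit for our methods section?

Hold off on the limit, because it would count removable background as the assay's floor. These lysates stay high after spinning, and a warm nuclease step lowers the background enough to quantify MK2. If an irrelevant DAOTA nanobody also reads higher in lysate than in PBS, follow this whole procedure before adjusting the reader.

1. Freeze-thaw 1.5 × 10^7 cells three times in 300 µL of PBS, pH 7.2, with 5 mM MgCl2, Triton X-100 and protease inhibitors.
2. Add 3 µL of UltraNuclease and incubate for 1.5 hours at 37 °C.
3. Centrifuge at 20,000 × g for 20 minutes at 4 °C and keep the supernatant.

Leftover DNA and RNA are the probable culprits, though warming may contribute to the improvement. Split one lysate into iced, warmed and warmed-with-enzyme portions, spin them, and compare the irrelevant probe in each with PBS. Also confirm that MK2 survives incubation.

Accept a blank somewhat above buffer. Using treated knockout lysate at your sample concentration, take the mean plus three standard deviations and convert it to concentration with MK2 standards in that lysate.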